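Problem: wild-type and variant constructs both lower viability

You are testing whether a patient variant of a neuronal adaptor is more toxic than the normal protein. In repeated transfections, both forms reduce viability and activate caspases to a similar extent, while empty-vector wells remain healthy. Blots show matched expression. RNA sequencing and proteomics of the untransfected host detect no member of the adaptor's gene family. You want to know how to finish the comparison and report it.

Equal toxicity can mislead when the host expresses a paralog that does the tested protein's job. Added wild type may then become toxic through excess combined activity and obscure a harmful variant, which calls for comparing constructs with and without paralog knockdown. Here, however, no family member is detectable as RNA or protein. There is nothing to deplete, so the ordinary direct comparison is appropriate.

1. Transfect wild type and variant over a range of plasmid amounts, holding total DNA constant with empty vector. Heavy overexpression alone can harm cells.
2. Measure viability and caspase activity, and blot parallel wells so that you compare equal protein levels.
3. Divide each reading by the empty-vector value from that run.
4. Estimate the difference between variant and wild type, with a confidence interval, across independent experiments.

If the responses still overlap, report that the variant showed no added toxicity in this line over the expression range tested. That conclusion applies to this assay. Loss of function and effects specific to neurons are separate questions that need their own experiments.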